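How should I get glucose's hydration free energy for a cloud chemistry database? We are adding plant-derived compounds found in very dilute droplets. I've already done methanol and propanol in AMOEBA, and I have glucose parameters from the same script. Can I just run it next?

These values come from switching off a solute's interactions in simulation, so every hydroxyl's hydrogen bonding contributes. Your script probably multiplies hydroxyl oxygen quadrupoles by 0.6–0.7. That suits small alcohols, but across glucose's five hydroxyls it leaves hydration about 4–6 kcal/mol less favorable than the commonly quoted, admittedly uncertain, value.

For glucose, check against the gas-phase quadrupoles and restore full strength by dividing each reduced component by the multiplier. Keep your alcohols scaled. The price is poorer diffusion at high concentration, so revalidate for drying droplets above about 0.5 mol/kg.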